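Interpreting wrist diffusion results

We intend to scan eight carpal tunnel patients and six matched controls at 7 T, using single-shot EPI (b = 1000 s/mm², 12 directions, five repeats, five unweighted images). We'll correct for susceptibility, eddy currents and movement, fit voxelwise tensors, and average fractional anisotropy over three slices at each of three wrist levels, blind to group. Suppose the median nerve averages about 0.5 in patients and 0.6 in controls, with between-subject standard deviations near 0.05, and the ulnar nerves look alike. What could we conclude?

Your difference is about two between-subject standard deviations. With eight patients and six controls, that gives a standard error near 0.027 and a 95% confidence interval of roughly 0.04 to 0.16, so the question is whether a measurement bias could be that large.

Twelve directions is modest, and sparse sampling makes the error in fractional anisotropy depend somewhat on fibre orientation. However, a tensor needs only six well-spread directions, your repeats give 60 weighted measurements, and the nerve is a coherent bundle lying similarly in everyone. I would expect a rough bias of 0.01 or 0.02 at most, largely shared between groups, which is far short of 0.1.

Signal level and partial volume deserve a thought too, because a swollen median nerve is larger and often brighter, and the ulnar comparison cannot cancel that. But noise inflates anisotropy mainly when it is low, and has less effect at 0.5 to 0.6. Neighbouring tendon contributes little signal at these echo times. Synovial fluid could lower the patients' values, but it would have to contaminate the regions substantially and consistently. Checking that the difference persists in central nerve voxels would address this.

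You could reasonably conclude that median nerve anisotropy is lower in these patients, by about 0.1 or 17%, and the similar ulnar values argue against a general difference in motion or scan quality. That fits local compression neuropathy. It would not distinguish oedema from demyelination or axonal loss, or establish diagnostic accuracy in individuals.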